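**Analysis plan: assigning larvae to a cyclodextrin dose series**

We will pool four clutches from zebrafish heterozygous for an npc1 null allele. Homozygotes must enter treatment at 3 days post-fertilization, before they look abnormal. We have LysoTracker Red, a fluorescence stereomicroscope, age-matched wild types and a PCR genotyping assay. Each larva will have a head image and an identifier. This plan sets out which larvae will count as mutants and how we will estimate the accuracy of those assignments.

**Classification.** Only images taken after dye washout will determine eligibility. Freshly stained siblings are almost as bright as mutants, so earlier images would admit normal fish that could later pass for responders.

Larvae will receive 1 µM dye for one hour in darkness, three rinses, and **two hours in dye-free egg water**, still dark, at 28.5°C. Those retaining strong fluorescence in the olfactory placodes will be classed as presumptive mutants. Batches will be staggered to equalize the interval.

**Quality control.** Scoring will begin only once wild types stained in parallel have faded. Otherwise, we will replace the water and extend the wait. A positive fraction well above one quarter will prompt a check for incomplete washout.

**Validation.** Because the best interval is not firmly established, a pilot batch will be scored at one, two and three hours and then fully genotyped. We will confirm or adjust the interval using two ratios:

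- Purity = mutants picked / larvae picked.
- Recovery = mutants picked / all mutants.

Apparent responders will be genotyped before being counted as rescued.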